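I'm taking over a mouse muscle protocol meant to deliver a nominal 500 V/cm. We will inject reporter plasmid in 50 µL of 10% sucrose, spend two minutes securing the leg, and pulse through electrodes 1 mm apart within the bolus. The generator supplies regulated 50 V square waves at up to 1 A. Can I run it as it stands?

The pause catches my eye, because induced changes can subside before they are used. Macrophages, for instance, release certain inflammatory signals so early that second-day medium barely contains them.

Sucrose's lowering of muscle conductance is also brief, about 40% gone in a minute and finished by five, probably as ions enter and fluid disperses. At constant current, I would have to pulse at once to preserve the field and expression.

But that loss requires voltage to fall as conductance rises, and this generator holds voltage fixed. Recovery will mainly draw more current, some tens of milliamps, well within its rating. Fifty volts across a millimetre remains 500 V/cm, so I'll proceed unchanged.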